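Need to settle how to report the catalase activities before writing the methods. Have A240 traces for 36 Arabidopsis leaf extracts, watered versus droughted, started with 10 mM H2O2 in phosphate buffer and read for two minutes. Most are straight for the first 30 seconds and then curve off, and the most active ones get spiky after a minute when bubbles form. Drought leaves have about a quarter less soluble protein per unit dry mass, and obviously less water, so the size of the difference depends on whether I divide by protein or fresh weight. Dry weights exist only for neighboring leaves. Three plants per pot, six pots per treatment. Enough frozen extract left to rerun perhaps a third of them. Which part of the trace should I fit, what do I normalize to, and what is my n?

Fit the first 30 seconds, report activity per mg soluble protein with estimated dry mass as a second basis, and use n = 6 pots per treatment.

1. Use one linear window throughout, say 5 to 30 seconds to exclude mixing. Later curvature is expected from substrate depletion and enzyme inactivation, and the oxygen bubbles arrive too late to matter. Subtract the blank slope and convert using 43.6 per molar per cm, correcting for path length if needed.

2. Protein is the conventional denominator and was measured in your extracts, but drought changes it. With a quarter less protein, unchanged catalase per dry mass would appear as a 33% increase. Show protein content too, and estimate activity per dry mass by multiplying activity per fresh weight by the neighboring leaves' fresh-to-dry ratio, matched by pot if possible. If activity rises on both bases, you can call it an increase. If it rises only per protein, catalase is being preferentially retained. Fresh weight values belong in the supplement, since water loss inflates them.

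3. Average the three plants in each pot, because the pot received the watering treatment. Compare pot means with Welch's t test, plot all twelve, and give the effect with its 95% confidence interval.

Rerun only extracts that bend within the fitting window, diluted two- to fourfold. Include two or three well-behaved extracts from each treatment to check for freezing losses and proportionality with dilution. If thawed samples have lost activity, keep the original traces and shorten the window for all of them.

Your methods could read: "Catalase activity was calculated from the linear decrease in A240 between 5 and 30 s after adding 10 mM H2O2, with one unit decomposing 1 µmol per minute. Activity was expressed per mg soluble protein and per g dry mass, estimated from neighboring leaves. Three plants were averaged per pot (n = 6 pots per treatment)."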